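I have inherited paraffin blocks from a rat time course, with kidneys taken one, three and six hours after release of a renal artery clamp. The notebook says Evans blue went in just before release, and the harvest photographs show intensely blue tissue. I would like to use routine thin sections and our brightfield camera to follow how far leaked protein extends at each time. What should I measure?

The blue visible in such sections marks intravascular blood that arrived after injection. Dye that leaked with protein can remain unseen however blue the organ was, so outlining blue areas would trace reperfusion.

Immunostain each block for albumin, with peroxidase quenching and no-primary controls. At each time, measure the share of tubules per zone with albumin in the lumen or spread through the cytoplasm, omitting vessels and fine droplets. Check this against gross leak in the photographs, and save an unstained neighboring section to see where blood returned.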